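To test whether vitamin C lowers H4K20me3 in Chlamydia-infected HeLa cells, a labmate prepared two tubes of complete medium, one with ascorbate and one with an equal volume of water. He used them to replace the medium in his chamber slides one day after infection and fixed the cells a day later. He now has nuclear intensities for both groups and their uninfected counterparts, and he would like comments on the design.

His water control received a treatment too, since feeding at 24 hours by itself blunts H4K20me3 hypermethylation at 48 hours. The comparison with ascorbate stands, but there was probably less signal available to reduce.

He should repeat it by mixing concentrated ascorbate or water into a little of each chamber's own medium and returning that. He also needs untouched and fresh-medium-only chambers, both infected and uninfected. The gap between untouched and fed infected cells measures the loss, while agreement between untouched and water-dosed cells would show that the new handling preserves the phenotype.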